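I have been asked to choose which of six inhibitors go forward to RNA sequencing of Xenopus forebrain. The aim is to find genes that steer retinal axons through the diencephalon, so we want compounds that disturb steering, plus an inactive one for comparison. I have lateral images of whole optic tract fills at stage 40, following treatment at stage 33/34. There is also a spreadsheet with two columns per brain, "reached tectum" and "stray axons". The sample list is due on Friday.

The whole sequencing comparison depends on which compounds I call inactive, and these columns cannot settle that. If a drug halts many axons at the mid-diencephalic turn and lets the others through, its brains will show tectal arrival and no strays. I could end up choosing a real hit as my negative control.

I will therefore go back to the images and look for thinning after the turn. With filenames coded, I will place the turn using control landmarks and fix rules for tract edges and how far to search. For every well-filled brain, including the apparent normals, I will divide the greatest width past the turn by the perpendicular width at the turn. A tract that arrives but sends nothing onward scores zero. Those that never arrive get their own tally.

Sibling controls should sit near 1. Compounds falling clearly below them join the shortlist, provided I see endings at the turn and the drop is not just a widened bend. My inactive compound must match controls on this ratio as well as on the existing columns.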